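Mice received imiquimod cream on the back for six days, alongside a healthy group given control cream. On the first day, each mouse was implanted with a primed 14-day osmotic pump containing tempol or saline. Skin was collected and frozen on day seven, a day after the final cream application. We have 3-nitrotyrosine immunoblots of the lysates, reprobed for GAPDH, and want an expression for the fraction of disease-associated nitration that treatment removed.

A nitrotyrosine blot measures the nitrated protein present at collection, which reflects both formation and removal. In a simple working model, the amount N forms at rate P and is removed with rate constant k:

dN/dt = P(1 − e) − kN.

Here e is the fraction of formation that the drug blocks. With steady exposure, N approaches P(1 − e)/k. If the drug clears, e falls to zero and N returns toward the untreated value, P/k.

This is a plausible, though untested, explanation for why injected tempol lowers the skin signal within half an hour but leaves it at diseased levels a day later. Injection experiments therefore need tissue taken about 30 minutes after a dose.

These mice, however, were only halfway through their pumps' delivery period. Tempol was still entering the body at euthanasia, so there was no drug-free interval in which the signal could rebound. The day-seven samples are suitable, and the ordinary calculation follows.

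1. Integrate each whole lane within the detector's linear range and subtract background, since N is spread over many proteins.
2. Divide by that lane's GAPDH signal to correct for loading.
3. Average across mice to obtain H for healthy skin, V for imiquimod with saline, and T for imiquimod with tempol.
4. Confirm that V clearly exceeds H. The difference, V − H, is the signal attributable to disease.
5. Treatment removed V − T, so the fraction sought is F = (V − T)/(V − H).
6. Compare T with V using mice as the replicates, and report F with a confidence interval and the delivery route.

Because blots are semiquantitative, F is approximate. It describes suppression during infusion, and obtaining it requires no extra dose or cohort.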